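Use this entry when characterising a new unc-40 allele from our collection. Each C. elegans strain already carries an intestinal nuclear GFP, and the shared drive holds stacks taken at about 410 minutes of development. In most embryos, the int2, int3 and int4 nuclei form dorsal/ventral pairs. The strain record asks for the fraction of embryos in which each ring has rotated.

Dorsal/ventral nuclei arise either when cells rotate or when nuclei shift inside unrotated cells, so nearly complete failure can look mild.

1. Image intestinal and general membrane reporters in different colours at 395–440 minutes, because outlines show where cells lie.
2. Reslice transversely, locating the ventral neurons and the hypodermis between the dorsal muscles, since these mark the midlines.
3. Score rotation only when both boundaries have moved the same way, leaving dorsal and ventral cells, because single edges can shift without rotation.
4. Track left/right identity from before 340 minutes, because reversed turns also end dorsal/ventral.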